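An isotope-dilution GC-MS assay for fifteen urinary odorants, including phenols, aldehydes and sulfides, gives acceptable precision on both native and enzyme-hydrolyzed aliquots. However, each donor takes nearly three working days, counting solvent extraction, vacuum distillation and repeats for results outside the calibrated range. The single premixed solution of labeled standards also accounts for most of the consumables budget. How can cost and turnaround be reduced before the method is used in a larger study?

Start by replacing the single premix with two, one for native and one for hydrolyzed urine, with each standard matched to its analyte's expected concentration. Hydrolysis raises some phenols by orders of magnitude and other compounds much less, so one mixture both wastes label and causes repeats.

I would work in this order:

1. Set each spike near the median of your existing results for that fraction. Include the aldehydes and sulfides, because snail glucuronidase/sulfatase can raise methional and dimethyl trisulfide tenfold or more even though they have no obvious conjugation site. Keep the stocks separate and in small aliquots at −80 °C, so that one degraded aldehyde or sulfide does not spoil everything.

2. Widen the calibration. Test analyte-to-standard ratios from about 0.05 to 20 with weighted regression, allowing for isotopic overlap. Diluting a finished extract leaves the ratio unchanged, so a wider validated range is what prevents re-extraction.

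3. Reduce the sample volume as far as the weakest analyte allows. A fifth of the urine needs a fifth of the label and distills faster. Measure abundant compounds such as p-cresol in a separate small aliquot, diluted before spiking.

4. Try automated headspace SPME, which offers the largest time saving. Start with 2 to 5 mL of urine, 0.3 g of salt per mL and a DVB/CAR/PDMS fiber for 30 minutes at 40 to 50 °C. Check that heating does not generate aldehydes or sulfides. For polar, poorly volatile targets, small-scale solvent extraction with centrifugation is better, although liners will need changing more often.

5. Process donors in batches. Hydrolyze 12 to 24 samples overnight while their native aliquots run, with an enzyme blank and pooled QCs. Freeze spare aliquots for repeats.

Before switching, compare both procedures on about 20 urines spanning the range, with limits agreed beforehand, such as 15% for bias and precision. Keep distillation only for analytes that fail.

If cost is still too high, price the standards individually and request bulk quotes for the dearest. Similar phenols may share a standard after validation, but reactive aldehydes and sulfides should keep their own.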